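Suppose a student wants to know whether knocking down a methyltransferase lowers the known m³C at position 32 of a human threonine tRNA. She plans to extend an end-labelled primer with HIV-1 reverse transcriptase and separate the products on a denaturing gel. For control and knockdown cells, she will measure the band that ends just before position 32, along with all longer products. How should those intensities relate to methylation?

The customary HIV reaction has a flaw when m³C is mapped by mismatches: on synthetic m³C RNA it stops more than ProtoScript II, and a cDNA that ends before the site carries no mismatch. Here, however, the stopped product is the very thing being measured.

Let N primers reach the site, let f be the methylated fraction, and let s be the probability of stopping at a methylated base. Neglecting background, the stop band contains S = Nfs molecules. All longer products together contain L = N − S. Each molecule carries one label, so intensity follows molecule number, and

S / (S + L) = fs.

Now assume that s is equal in reactions run under identical conditions. Dividing the knockdown's stop fraction by the control's cancels s and leaves their relative methylation. An AlkB-demethylated lane helps reveal background stopping that should be subtracted first. An absolute value of f would require calibration.

Since the signal grows with s, more read-through would only weaken her band. She should run the HIV extension as planned.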